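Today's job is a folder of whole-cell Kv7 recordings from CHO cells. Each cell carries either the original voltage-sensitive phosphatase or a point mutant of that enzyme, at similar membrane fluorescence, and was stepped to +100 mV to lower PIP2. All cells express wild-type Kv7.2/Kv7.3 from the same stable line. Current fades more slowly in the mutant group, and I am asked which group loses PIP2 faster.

Ordinarily I would compare decay half-times, which can mislead when the channels differ. A channel mutant can resist depletion while needing more PIP2, and ranking it takes basal current density and rescue by the kinase PIP5K. Here, though, the mutation is in the enzyme. The same wild-type channel reports on every cell, so its lipid handling cannot explain the difference. I will normalize each trace, measure the time to half decay and compare groups. Slower decay indicates slower depletion by the mutant phosphatase at this voltage, and no rescue experiment is needed.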